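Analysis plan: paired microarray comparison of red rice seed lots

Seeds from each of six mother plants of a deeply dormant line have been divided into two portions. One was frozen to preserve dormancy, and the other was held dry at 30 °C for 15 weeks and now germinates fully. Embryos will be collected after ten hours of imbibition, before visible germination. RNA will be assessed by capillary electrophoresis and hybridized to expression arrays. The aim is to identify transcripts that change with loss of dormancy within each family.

Expected quality. RNA integrity will be treated as a likely outcome of the storage treatment. Pairing by mother plant cannot cancel this effect, because the afterripened portion is expected to be lower in every pair. We will forecast its RIN as the dormant RIN minus about two, with no allowance for recovery during imbibition. The evidence for that figure is narrow, so a pilot on spare seeds will establish our own gap.

Acceptance. Before submission, we will agree with the array facility to accept RINs near 6. The customary threshold of 7 could remove one member of every pair and leave nothing to compare. All samples will receive the same amplification and labeling protocol, chosen to tolerate moderate degradation.

Extraction. Paired portions will be processed together. A consistent deficit in fully germinable portions, alongside intact dormant partners, will be recorded as a probable treatment effect and will not trigger re-extraction. Poor dormant RNA, erratic replicates or values well under 6 will trigger troubleshooting.

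Additional condition. Seeds from both portions will also be incubated wet for about a week at a temperature that prevents germination. This should supply a second afterripened group with reduced RIN but a different physiological state.

Model. We will fit family, storage, incubation and the interaction of storage with incubation. RIN will be reported but left out of the primary model, since it largely duplicates the storage term and could absorb real dormancy differences.

Diagnostics. We will compare the number of genes detected above background, the highest-signal transcripts and array clustering. Stable detection and top transcripts, with strong divergence in only one of the two low-RIN groups, would argue against degradation as the main driver. Bias at individual probes would remain possible.

Interpretation. Increases in respiratory or fermentation genes will be reported as compatible with either recovery from storage damage or dormancy release.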